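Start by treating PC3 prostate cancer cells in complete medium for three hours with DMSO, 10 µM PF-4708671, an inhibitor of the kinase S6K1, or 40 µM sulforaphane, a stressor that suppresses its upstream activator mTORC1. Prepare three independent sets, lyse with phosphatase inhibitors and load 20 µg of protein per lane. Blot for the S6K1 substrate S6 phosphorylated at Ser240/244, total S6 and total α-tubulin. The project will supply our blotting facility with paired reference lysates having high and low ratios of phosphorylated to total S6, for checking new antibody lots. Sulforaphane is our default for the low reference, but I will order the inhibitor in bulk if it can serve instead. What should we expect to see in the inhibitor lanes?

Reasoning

PC3 cells lack PTEN and will be in complete medium, so mTORC1 should be busy and the DMSO lanes should show strong Ser240/244 phosphorylation. PF-4708671 at 10 µM is a normal working dose against S6K1, but it largely spares S6K2, which phosphorylates the same sites. Some kinase activity will therefore remain, and I need to judge whether it could keep the band near its starting strength.

The phosphorylated fraction reflects a balance between kinases and phosphatases. If the kinases were in great excess, a small remainder could keep S6 nearly saturated. However, S6 phosphorylation responds readily to changes in nutrients and growth factors, which argues against a huge reserve. These phosphates also turn over within tens of minutes, so three hours should be enough to reach a lower level. Sulforaphane acts upstream of both kinases and might push it further, but a low reference only needs to be clearly and reproducibly separated from the high one.

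Could feedback restore the signal? Inhibiting S6K1 relieves a brake on upstream signaling, and this compound increases phosphorylation of S6K1 itself. Yet the drug remains present until harvest, and PTEN loss has already raised the upstream drive. After lysis, cold and dilution of ATP leave little opportunity for rebound. RSK offers little bypass either, since it mainly targets Ser235/236.

The denominator also looks safe. S6 sits in ribosomes that last for days, and tubulin is long-lived, so three hours of reduced translation should barely move either. The compound can inhibit mitochondrial complex I, but the resulting energy stress would tend to suppress mTORC1, which helps here.

I expect the inhibitor lanes to show markedly weaker phospho-S6 than DMSO, probably with a residual band, and essentially unchanged total S6 and α-tubulin. I am fairly confident it will serve as the low reference, though less sure how it will rank against sulforaphane. Run the three sets as planned.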